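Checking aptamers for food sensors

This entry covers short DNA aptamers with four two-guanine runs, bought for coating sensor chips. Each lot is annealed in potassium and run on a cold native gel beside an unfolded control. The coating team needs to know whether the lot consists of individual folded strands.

1. Hold slow lots for testing, because loop topology can put monomers behind unfolded DNA, among multimers.
2. Melt and cool at the gel's concentration. Hysteresis suggests association.
3. Record imino NMR, then exchange into D2O. Several peaks above 12.0 ppm and immediate loss of all signals support two-tetrad monomers. Overnight survival suggests a multimer's buried tetrads.
4. Dilute DNA and potassium tenfold, separately, since NMR concentrations favour association. Monomer peaks gain share.
5. Require agreement between tests, because these criteria come from simple thymidine loops and aptamers may differ.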